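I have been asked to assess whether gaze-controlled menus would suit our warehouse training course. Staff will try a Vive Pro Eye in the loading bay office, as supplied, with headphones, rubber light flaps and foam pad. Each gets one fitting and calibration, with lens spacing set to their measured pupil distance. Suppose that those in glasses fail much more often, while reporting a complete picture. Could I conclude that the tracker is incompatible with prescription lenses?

Wrong lens spacing is what colleagues will suggest first, but it will be set for each person. What bothers me is that my comparison changes two things together, adding both an optical element and a solid object. A solid object can nudge nearby soft parts into a sensor's way, and a tally of failures can't distinguish that from an optical limit.

In this headset, frames tend to fold the bottom flaps up against the lenses, where they cover the infrared illuminators. A complete picture doesn't reassure me, as the flaps only sometimes intrude on the view. Some failures would therefore probably come from fitting, and a chilly office could add others through fog. I would be exaggerating the incompatibility, and might get a workable system rejected.

So that result would show only that glasses wearers fail more often when fitted this way. To say more, I need to remove the fixable causes. Informal experience is that they generally calibrate then, although I should still expect poorer accuracy and precision, and must test the button sizes on them.

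I'll warm the headset until its lenses and the glasses both stay clear on the face. I'll hold the flaps down as it goes over the frames and check that they haven't been pushed back. Anyone who fails will have it taken off, checked for flaps and fog, and refitted for another attempt before I record them as untrackable in glasses.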